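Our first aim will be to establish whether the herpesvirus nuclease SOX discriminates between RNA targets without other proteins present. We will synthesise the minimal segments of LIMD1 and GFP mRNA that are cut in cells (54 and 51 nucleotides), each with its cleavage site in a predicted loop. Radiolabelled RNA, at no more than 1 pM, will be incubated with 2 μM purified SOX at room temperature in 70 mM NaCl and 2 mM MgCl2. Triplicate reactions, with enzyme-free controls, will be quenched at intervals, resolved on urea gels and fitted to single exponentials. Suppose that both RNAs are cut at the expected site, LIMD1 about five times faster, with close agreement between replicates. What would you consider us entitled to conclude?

Let's follow one RNA molecule into the tube. It meets 70 mM salt and 2 mM magnesium, where a short hairpin folds far faster than we can pipette. At 1 pM it will hardly ever meet another RNA, while SOX outnumbers it at least two million to one. It binds, perhaps leaves and rebinds, and is eventually cut. Free enzyme is never depleted and product release doesn't matter, so our exponential measures a single-turnover rate. The enzyme-free control tells us whether the RNA survives the wait unaided.

Now we can ask whether being three nucleotides shorter is what slows GFP. A 6% length difference changes diffusion and nonspecific binding opportunities only slightly, nowhere near fivefold. Those nucleotides would have to supply a particular contact or stabilise the fold. That is possible, but both fragments were chosen as segments sufficient for cleavage in cells, and both are cut at the expected site here, so each retains a working recognition element. Even an end effect would still be SOX distinguishing between these two RNAs. We would need longer versions mainly if we wanted to extend the number to whole transcripts.

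We might also wonder whether some GFP molecules spend the reaction trapped in the wrong fold. A stable trapped population would usually give us a low endpoint or a second phase, which the time courses would reveal. Rapid exchange between folds is simply part of how good a substrate that RNA is.

We are therefore entitled to conclude that purified SOX recognises both sites without other proteins and intrinsically prefers this LIMD1 fragment, cutting it about five times faster under these conditions. One enzyme concentration doesn't tell us whether the preference lies in binding or catalysis, and two RNAs don't identify the responsible sequence or structure. A SOX titration and targeted variants would address those next questions.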